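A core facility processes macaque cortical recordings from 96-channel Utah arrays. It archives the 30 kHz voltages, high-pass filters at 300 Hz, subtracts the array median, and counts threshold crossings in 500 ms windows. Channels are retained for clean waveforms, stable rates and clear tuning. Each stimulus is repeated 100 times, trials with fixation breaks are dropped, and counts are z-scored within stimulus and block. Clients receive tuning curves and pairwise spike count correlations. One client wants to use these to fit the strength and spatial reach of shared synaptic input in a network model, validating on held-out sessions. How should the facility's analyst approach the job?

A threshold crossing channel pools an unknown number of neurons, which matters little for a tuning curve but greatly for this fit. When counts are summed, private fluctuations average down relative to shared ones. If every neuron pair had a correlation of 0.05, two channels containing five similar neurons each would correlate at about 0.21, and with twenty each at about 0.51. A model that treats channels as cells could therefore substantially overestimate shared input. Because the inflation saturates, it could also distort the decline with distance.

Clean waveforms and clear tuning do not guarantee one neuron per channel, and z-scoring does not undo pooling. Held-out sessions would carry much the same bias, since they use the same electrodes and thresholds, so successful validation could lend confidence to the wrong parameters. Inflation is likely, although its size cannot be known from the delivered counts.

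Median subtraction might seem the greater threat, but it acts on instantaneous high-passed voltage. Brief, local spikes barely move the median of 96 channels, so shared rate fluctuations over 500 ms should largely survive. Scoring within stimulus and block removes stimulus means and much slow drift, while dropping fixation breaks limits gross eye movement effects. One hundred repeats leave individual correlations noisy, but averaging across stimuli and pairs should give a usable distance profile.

That covers what the processing might remove, but what does it leave behind? One median cannot cancel background voltage that is shared within only part of the array. Such a residue could trigger nearby channels together, creating a correlation that falls with distance and recurs in every session. With Poisson-like counts, if a tenth of events were shared artifacts, a true 0.10 would read about 0.19. Sorting would not necessarily exclude those events.

The analyst should therefore first compare crossings that coincide within ±0.5 ms with chance, which is roughly the partner channel's rate times 1 ms. Values near chance would largely settle the worry. An excess across many pairs calls for estimating channel covariance from spike-free stretches of the archive, whitening the voltages with it, and detecting again. The analyst should verify that the excess has gone, comparing correlations at matched rates if spikes were lost. The client can then fit the checked correlations, with model neurons summed into channels to account for pooling.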